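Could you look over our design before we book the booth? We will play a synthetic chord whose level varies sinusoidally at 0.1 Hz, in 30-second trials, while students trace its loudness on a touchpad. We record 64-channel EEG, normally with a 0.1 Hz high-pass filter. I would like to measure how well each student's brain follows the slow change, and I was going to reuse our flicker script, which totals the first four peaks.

Change the script to score only 0.1 Hz. Tracing loudness can add peaks at the multiples while scarcely touching the fundamental, so your total might largely describe the touchpad task.

1. Add identical listening-only blocks and compare conditions at each frequency. Accept a harmonic only if it survives in those blocks, and measure it there. Check the fundamental too, since evidence that rating spares it is limited.
2. Lower the high-pass cutoff to 0.02 Hz or less, because yours attenuates the signal.
3. Inspect for short responses to each crescendo, which can masquerade as slow following. In every condition, analyze s0 − s1 + s2. Here s0 is the trial, s1 is its 0.5-second moving mean, and s2 is s1 after a 2-second median filter and then a Gaussian filter (1-second full width at half maximum).
4. Around Cz, with an average reference, average the trials' log power spectra and calculate L(0.1) − [L(0.067) + L(0.133)]/2.
5. Test the students' scores against zero and intertrial phase coherence against random phases.

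The cleaned data may well fail those tests. If so, your finding is that there was no reliable slow response.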